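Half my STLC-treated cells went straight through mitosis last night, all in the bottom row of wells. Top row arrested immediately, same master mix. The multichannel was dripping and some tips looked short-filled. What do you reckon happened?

The bottom row most likely got too little STLC. The top row shows that the master mix was good, and dripping, short-filled tips point to a poor seal on those channels. With only partial Eg5 inhibition, many cells still build a bipolar spindle and divide.

Check by drawing up water with the same tips and volume, comparing the levels and holding for 20 seconds. If a drip goes away with fresh, firmly seated tips, it was the fit. If it stays with the same channel, the O-ring or piston seal needs servicing. Weighing each channel's delivery will confirm it, with 100 µl weighing 100 mg.

For the repeat, use a single-channel pipette and add an equal volume of 2x STLC in warm medium, aiming for 5 to 10 µM final in most lines. That mixes well and makes small volume errors matter less. If you still have the plate, redose a bottom well, where new mitoses should now arrest as monopoles.

If the bottom row still escapes with accurate dosing, suspect a plate edge effect, so use inner wells and fill the outer ones with PBS. Exclude last night's bottom row because its dose is unknown. The top row is usable, provided its cells stayed arrested.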